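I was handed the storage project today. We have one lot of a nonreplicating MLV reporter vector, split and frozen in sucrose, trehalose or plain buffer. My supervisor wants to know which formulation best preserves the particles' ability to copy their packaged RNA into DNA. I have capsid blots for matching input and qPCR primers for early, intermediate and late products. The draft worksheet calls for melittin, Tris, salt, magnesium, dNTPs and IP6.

The DNA yield from melittin-permeabilized MLV depends heavily on millimolar ribonucleotides, even when dNTPs and IP6 are supplied. My worksheet has none. All three formulations could look nearly dead, and I would blame freezing.

Could I just stabilize the cores with more IP6? That would recover little activity. GTP and UTP also stabilize cores without restoring synthesis, whereas ATP or CTP alone works at 6.7 mM. I therefore have to judge conditions by the DNA they yield.

I'll use all four, from neutralized stocks. My 2x mix needs 13.4 mM ATP, 3.5 mM GTP, 1.4 mM UTP and 0.36 mM CTP. I mustn't economize, because a fifth of that is far too little.

The rest of the 2x mix is 50 mM Tris at pH 7.4, 150 mM NaCl, 6.6 mM MgCl₂, 104 µM dATP, 120 µM dCTP, 92 µM dGTP, 160 µM dTTP, 80 µM IP6 and 12.5 µg/mL melittin. Nucleotides exceed magnesium, but the recipe works that way, so I'll leave it.

First I'll match capsid input and equalize the sugars across samples. Next I'll digest leftover plasmid with DNase and inactivate the enzyme. Each tube gets 10 µL of mix, 8 µL of particles and 2 µL of water, followed by 10 hours at 37 °C. Going longer would need a time course, since early and intermediate products can decline. Then I'll column-purify, quantify all three targets and confirm long products by endpoint PCR.

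For controls, I'll leave out ribonucleotides, IP6, melittin and dNTPs one at a time, and add AZT triphosphate to another tube. Each should lower the signal markedly. The first matters most, because the requirement is unexplained and known from only one buffer system, and my sugars change the conditions. If the controls behave, I'll rank formulations by late copies per unit of capsid.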